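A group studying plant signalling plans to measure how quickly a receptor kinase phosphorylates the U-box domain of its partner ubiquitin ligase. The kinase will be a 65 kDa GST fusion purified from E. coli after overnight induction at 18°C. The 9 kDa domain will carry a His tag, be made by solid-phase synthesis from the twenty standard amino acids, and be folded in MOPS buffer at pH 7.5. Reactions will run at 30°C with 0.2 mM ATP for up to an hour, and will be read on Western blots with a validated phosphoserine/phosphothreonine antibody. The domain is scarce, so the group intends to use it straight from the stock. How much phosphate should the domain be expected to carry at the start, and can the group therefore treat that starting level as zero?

Let's start with where a phosphate could come from. A protein made in cells can meet kinases before we ever purify it, but our domain is assembled chemically from the twenty standard amino acids. Phosphoserine and phosphothreonine are not among them, and coupling, cleavage and deprotection do not phosphorylate side chains. Synthesis might leave us some shortened chains or oxidised residues, but neither is a phosphate ester.

Next we fold it in MOPS at pH 7.5, with no kinase or phosphate donor. Even if traces of inorganic phosphate came along, they would not spontaneously attach to serine or threonine under those conditions. The His tag doesn't change that.

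The kinase has a different history. After a night in E. coli it may well have phosphorylated itself, so it could give us antibody signal from the outset. However, it runs at 65 kDa and our domain at 9 kDa, so the blot separates them. Free GST, the usual breakdown product, is also well clear at about 26 kDa. We would need a phosphorylated fragment of just the wrong size to confuse the two, and nothing here suggests one.

Could the kinase preparation modify the domain before we start the clock? That would require contact and a donor, and purification should leave negligible ATP. Once kinase, domain and our 0.2 mM ATP are together, any transfer is the reaction we want to measure.

Finally, we might wonder whether the antibody binds the unmodified domain. It is validated as phosphospecific, and in any case background on a blot would not mean that the domain carried phosphate.

So we should expect no covalently bound phosphate on the domain at the start, and we can be very sure of that because it follows from how the material is made. We can treat the starting level as zero and use the domain straight from the stock.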